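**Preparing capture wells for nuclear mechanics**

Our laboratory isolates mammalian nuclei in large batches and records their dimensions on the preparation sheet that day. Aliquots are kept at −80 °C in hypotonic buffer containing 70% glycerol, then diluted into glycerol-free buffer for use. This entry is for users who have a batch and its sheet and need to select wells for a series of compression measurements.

Most people would pick wells straight from the sheet. However, stored nuclei can remain at less than half their fresh volume after dilution.

1. Estimate working width as 0.74 times fresh width and working height as 0.67 times fresh height. Add clearance afterwards so that it is not scaled too.
2. Measure at least 20 fresh and 20 thawed nuclei from one preparation, using your final buffer and surface. The default factors have limited support and apply only to unfixed, isolated nuclei stored this way.
3. Average the long and short axes for width, and get height from a calibrated stack, because attached nuclei flatten.
4. Repeat at your usual delay after thawing, since recovery over time is uncertain.
5. Select wells from the thawed distribution, because one size may not fit all.
6. Fit compression data with an adhesive two-plate model, using contact radius √(R(2R − h)). Enter each nucleus's own half-width R and height h, since geometry affects the modulus.
7. Match storage history, indentation and frequency in comparisons, and include a fresh control, because shrinkage may raise apparent stiffness.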